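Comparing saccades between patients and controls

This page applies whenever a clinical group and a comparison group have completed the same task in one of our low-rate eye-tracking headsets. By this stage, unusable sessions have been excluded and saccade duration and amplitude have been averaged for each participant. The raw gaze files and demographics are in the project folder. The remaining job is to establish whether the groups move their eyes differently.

1. Compare the groups' percentages of invalid samples. Losses below 1% can still matter, because tiny gaps break up saccades.
2. Fit `outcome ~ group + age + sex`, then add continuous `percent_invalid`. Exclusion alone can leave tracking unequal.
3. Retain that term even when the condition causes the loss, because the resulting shortening can be measurement error.
4. Report both fits with confidence intervals. Claim robustness only if the groups overlap in loss and the difference persists. Otherwise, eye behavior and tracking quality cannot be told apart.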